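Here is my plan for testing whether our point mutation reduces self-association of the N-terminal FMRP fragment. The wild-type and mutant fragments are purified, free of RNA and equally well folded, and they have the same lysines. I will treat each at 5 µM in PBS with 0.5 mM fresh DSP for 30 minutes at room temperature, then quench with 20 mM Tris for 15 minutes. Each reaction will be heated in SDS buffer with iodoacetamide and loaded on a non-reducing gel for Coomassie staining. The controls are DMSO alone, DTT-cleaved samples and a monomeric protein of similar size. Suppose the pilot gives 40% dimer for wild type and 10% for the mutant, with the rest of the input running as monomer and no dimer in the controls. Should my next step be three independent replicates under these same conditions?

A fourfold difference in trapped dimer could come from the chemistry rather than from association, but you have closed the obvious routes. The fragments have the same lysines and are equally well folded, and there is no RNA to bridge them. Fresh DSP is in hundredfold molar excess over protein in both tubes. Chance collisions should contribute little at 5 µM, and the absence of dimer in your monomeric control supports that.

Could the gel misrepresent what was in the tube? DSP contains a disulfide, so cysteines exposed during heating could break or shuffle the links, but your iodoacetamide caps those thiols. The DMSO lane argues against native disulfide dimers, and the DTT lane shows that the band depends on a cleavable link. It would be more troubling if the mutant formed large complexes that never entered the gel, because stronger association could then appear as less dimer. However, monomer and dimer account for your input for both proteins, leaving no room for a missing fraction large enough to explain thirty percentage points.

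What remains is a limit of crosslinking itself. DSP accumulates linked molecules over thirty minutes while it also hydrolyzes, so 40% and 10% are not equilibrium dimer fractions and will not give you a dissociation constant. A mutation could also rearrange a dimer so that its lysines link less readily. Nothing here points to that, and with a flexible spacer and preserved folding, I think weaker association is considerably more likely. Describing the result as reduced crosslinked dimer, consistent with reduced self-association, covers it fairly.

The thing your pilot cannot tell you is how much the difference varies from one experiment to the next. Both values are measurable and well short of saturation, so adjusting the concentration or timing would spend protein without fixing any evident fault. I would expect a gap this large to hold, though the percentages will move. Yes, run the three independent replicates under the same conditions.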